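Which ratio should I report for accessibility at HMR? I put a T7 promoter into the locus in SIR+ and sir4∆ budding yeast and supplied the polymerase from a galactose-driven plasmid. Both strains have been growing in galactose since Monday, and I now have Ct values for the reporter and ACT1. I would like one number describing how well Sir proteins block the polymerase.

Those cultures will probably understate protection, because silent chromatin leaks during long polymerase exposure. A block of a hundredfold or more can look like only two- or threefold.

Start again from cells kept off galactose. Grow them in 2% raffinose to OD600 0.7, add galactose to 2%, and sample at 0, 0.5, 1, 2, 4 and 8 hours. Divide reporter/ACT1 in sir4∆ by reporter/ACT1 in SIR+. Quote the two-hour ratio with its time, provided your curves show sir4∆ well induced and SIR+ still near baseline.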